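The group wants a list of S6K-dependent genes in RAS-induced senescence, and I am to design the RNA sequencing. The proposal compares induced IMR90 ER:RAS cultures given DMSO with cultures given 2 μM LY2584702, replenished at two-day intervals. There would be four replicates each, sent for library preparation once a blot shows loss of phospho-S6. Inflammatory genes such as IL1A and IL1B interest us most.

This design could miss the genes we care about. The inhibitor will pass the blot check, yet it lowers IL1A and IL1B only a little in this model, less than S6K knockdown does.

I should first run qPCR for both genes on synchronized cultures given DMSO, drug, scrambled siRNA, combined S6K1/2 siRNA or 25 nM Torin1, blotting phospho-S6 from the same harvest. The drug must suppress phospho-S6, and knockdown and the mTOR inhibitor Torin1 must lower the cytokines. Any failure there gets fixed first.

Why would inhibition do less than depletion? The cause is unknown. S6K might retain activity toward other substrates, timing might matter, or inhibition might lapse between doses. I can't simply invoke scaffolding, since in senescent mouse fibroblasts lacking both kinases, wild-type S6K1 restores Il1a induction and kinase-dead S6K1 doesn't.

If my qPCR confirms the weak drug response, I'll sequence combined knockdown against scrambled siRNA, adding an inhibitor arm only if we can power it for small changes.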